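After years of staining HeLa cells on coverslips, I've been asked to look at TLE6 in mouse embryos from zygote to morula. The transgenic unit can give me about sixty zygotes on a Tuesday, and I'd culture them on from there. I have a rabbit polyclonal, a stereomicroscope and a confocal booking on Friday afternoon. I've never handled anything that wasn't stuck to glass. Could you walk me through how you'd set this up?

I'd fix about fifteen embryos per stage and stain each group that day, moving them between drops under the stereomicroscope. Practise on spares first with a roughly 125 µm pipette tip, since transfers are where you'll lose them.

- On Monday, equilibrate KSOM drops under oil at 37°C in 5% CO2. Ask for cumulus-free zygotes.
- Fix zygotes on Tuesday, two-cells on Wednesday, four- to eight-cells on Thursday and morulae early on Friday, using 4% paraformaldehyde for 30 minutes.
- Rinse, permeabilise in 0.5% Triton for 20 minutes and block in 3% BSA for 30.
- Give primary one hour at room temperature, starting at 1:100, then secondary with Hoechst for one, with three ten-minute washes after each. Reserve a few for a secondary-only control.
- Store stained embryos in the dark at 4°C in PBS with 0.1% PVA, which prevents sticking.
- Image in small PBS/PVA drops under oil in a glass-bottomed dish, ideally with a 40x water objective.

Friday's processing takes about five hours, so start by eight. Pilot the antibody by viewing Tuesday's zygotes promptly, then check on Friday that storage hasn't changed them.

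Interpret a subcortical rim cautiously. TLE6 also occupies cytoplasmic lattices, and its partner MATER can develop a false rim overnight in primary, or in buffer beforehand, probably through incomplete fixation. This varies between labs and may not apply to TLE6, so hold a few fixed zygotes overnight before staining to check. Poor antibody access also gives rims, so confirm any in sections.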